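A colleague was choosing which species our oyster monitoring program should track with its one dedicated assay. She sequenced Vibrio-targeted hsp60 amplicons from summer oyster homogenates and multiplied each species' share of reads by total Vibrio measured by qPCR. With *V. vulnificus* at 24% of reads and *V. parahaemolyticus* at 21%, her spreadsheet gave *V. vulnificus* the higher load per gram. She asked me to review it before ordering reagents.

The ranking is not yet supported, because the multiplication treats read shares as cell shares. This marker tends to overrepresent *V. vulnificus* and *V. cholerae*, so a quarter of reads may mean only about a tenth of cells. Both carry hsp60 on each of their two chromosomes, which may contribute alongside primer affinity. Her *V. vulnificus* load is therefore probably about twofold too high.

Halving it would not settle the choice, because *V. parahaemolyticus* can also be inflated. She should take even and uneven mixtures of counted cells of the main oyster species through extraction and sequencing, summing both gene copies within each species. The even mixture gives each efficiency, e = read share / cell share. Oyster read shares r then become cell shares through p_i = (r_i/e_i) / Σ(r_j/e_j).

If this correction recovers the uneven mixtures, she can multiply p by total Vibrio and see whether the gap exceeds the remaining error. The twofold expectation rests on limited evidence, and her primers could behave differently, so her own mixtures should decide.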